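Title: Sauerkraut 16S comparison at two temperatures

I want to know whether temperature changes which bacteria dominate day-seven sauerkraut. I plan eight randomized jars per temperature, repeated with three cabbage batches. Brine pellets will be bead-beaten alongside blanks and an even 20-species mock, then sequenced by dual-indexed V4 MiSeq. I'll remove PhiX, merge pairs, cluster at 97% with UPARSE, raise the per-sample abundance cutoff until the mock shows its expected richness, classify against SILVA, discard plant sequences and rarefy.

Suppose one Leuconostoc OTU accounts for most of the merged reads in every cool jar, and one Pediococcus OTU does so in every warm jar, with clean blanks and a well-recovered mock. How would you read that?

My first thought is that this pipeline suits communities of fairly distinct organisms, whereas sauerkraut holds a few close relatives amid plant debris. Chloroplast and mitochondrial sequences could swamp the bacteria, but a bacterial OTU already makes up most of the merged reads before plant removal, so that hasn't happened.

A cutoff tuned on an even mock could erase real rare members of such an uneven community, but it cannot remove the dominant one. Index misassignment is far too small to create a majority, and the blanks argue against contamination. Lysis and copy-number biases could shift proportions, though hardly enough to manufacture a consistent switch across three batches. DNA from dead early colonizers may linger, but that would tend to inflate Leuconostoc in the warm jars and blur the contrast.

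What I can't dismiss is the name on the warm OTU. V4 is about 253 bases long, so a 97% cluster accepts reads roughly seven differences from its central sequence. Pediococcus sits among the lactobacilli, and common sauerkraut organisms such as Lactiplantibacillus plantarum and Levilactobacillus brevis can lie near that boundary. Their reads could join one cluster and inherit its label, even if together they outnumber true Pediococcus. The mock would reveal this only if it contained those close neighbors. Leuconostoc is distant enough that the difference between temperatures would survive.

I would conclude with good confidence that temperature changes which bacteria dominate day-seven brine DNA, possibly by changing the speed of succession, with Leuconostoc leading in cool jars. I am less sure that Pediococcus alone dominates the warm ones. Before naming it, I would resolve that OTU's existing reads into exact sequence variants and classify those, keeping the genus claim if Pediococcus variants still hold the majority.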